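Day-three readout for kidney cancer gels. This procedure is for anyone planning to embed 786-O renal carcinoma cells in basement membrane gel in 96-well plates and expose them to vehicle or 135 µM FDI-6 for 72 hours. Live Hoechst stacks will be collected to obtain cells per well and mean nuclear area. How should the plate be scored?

1. Hold off on counting nuclei. This treatment leaves about half of gel-grown 786-O cells with no Hoechst-visible nucleus, so the software omits them without warning.
2. Stain live wells for 30 minutes with 2 µM calcein-AM, which fills living cells, and 4 µM ethidium homodimer-1, which marks dead ones. Include 5 µg/mL Hoechst 33342 for the last 8 minutes.
3. Overlay the dyes with transmitted light for about 100 cells per condition. Focus through each, since a nucleus can lie in another plane.
4. If treated bodies lack Hoechst while equally deep vehicle cells stain well, try outlining bodies from calcein without requiring a nucleus. Add those seen only by ethidium or transmitted light. Leave roundness filters off, because affected cells can be thin.
5. Assign DNA pieces to their enclosing body so that fragments do not become extra cells.
6. Report the fractions with undetectable and fragmented nuclei beside nuclear area, which covers visible nuclei only.

New users ask, "Will calcein definitely catch the missing cells?" No, it outlines colonies, but its recovery of these cells is unproven. Compare it with blinded manual counts, and use the manual figures if they disagree.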